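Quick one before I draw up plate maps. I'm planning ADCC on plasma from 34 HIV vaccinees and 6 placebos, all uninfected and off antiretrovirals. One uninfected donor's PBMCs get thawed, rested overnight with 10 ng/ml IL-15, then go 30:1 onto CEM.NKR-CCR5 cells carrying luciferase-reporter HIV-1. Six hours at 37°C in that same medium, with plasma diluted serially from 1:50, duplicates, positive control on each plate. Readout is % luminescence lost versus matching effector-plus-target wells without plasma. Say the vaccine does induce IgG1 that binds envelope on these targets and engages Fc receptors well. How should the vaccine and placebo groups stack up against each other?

The thing to check is what separates a test well from its no-plasma reference, apart from envelope antibody. IL-15 is the obvious worry, since it activates NK cells and can increase antibody-independent killing. But both wells contain the same effectors in the same IL-15 medium, so that killing is already in your denominator. It would only spoil the comparison if it left too little luminescence to measure a further loss, or used up most of the effectors' capacity. With a relatively NK-resistant target and six hours of contact, that is unlikely. Target-only wells will show how much window you have.

What doesn't cancel is the plasma, since the reference has none. At 1:50, it could shift target viability or NK activity a little, and an occasional person has antibodies that bind the cell line. Those effects should fade with dilution and fall on both groups alike, so the placebos measure them. Nobody is on antiretrovirals, which removes a source of reporter suppression. Neutralisation should also contribute little, because over six hours the light comes essentially from cells that were already infected.

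Given the IgG1 you describe, the vaccinees should show clearly greater luminescence loss than the placebos, titrating away with dilution, while the placebos sit near zero with some scatter either side. Expect a spread among vaccinees, and possibly a hook at 1:50 in strong responders, so compare area under the curve or endpoint titres. The absolute percentages will depend on this donor and the IL-15 treatment, but the group ordering should hold. Go ahead with the maps, spreading the six placebos across plates.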